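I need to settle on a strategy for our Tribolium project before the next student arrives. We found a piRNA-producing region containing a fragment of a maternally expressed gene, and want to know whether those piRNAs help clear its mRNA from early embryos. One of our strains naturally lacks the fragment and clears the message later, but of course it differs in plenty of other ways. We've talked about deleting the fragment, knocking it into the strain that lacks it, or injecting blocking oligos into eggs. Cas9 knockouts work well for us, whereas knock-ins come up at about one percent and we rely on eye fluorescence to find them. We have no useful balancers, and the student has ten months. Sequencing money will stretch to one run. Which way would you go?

I'd delete the fragment in the strain that has it. That tests your question in one background with the method that works for you. A knock-in could consume the ten months, the recipient locus might not make piRNAs, and the eye marker's transcription could disturb their production.

Use two guides in unique sequence flanking the fragment, sparing the gene itself and the cluster's promoter. Test two or three per side now, and inject a few hundred eggs before the student arrives if you can. Also confirm that the piRNAs are antisense to the message and present in early eggs.

You don't need balancers. Cross survivors to the parental strain, genotype offspring by PCR across the deletion after they have bred, and intercross carriers. Keep two independent alleles, with wild-type siblings as controls. At 30 to 32°C, allow about five weeks per generation and five to six months to reach embryos from homozygous mothers. The mother's genotype is what matters for deposited piRNAs, so don't judge by homozygous embryos from heterozygotes. Reciprocal crosses will separate maternal from zygotic contributions.

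Measure decay by RT-qPCR in one- to two-hour collections spanning normal clearance, with at least three biological replicates. Normalise to stable references and then the earliest time point, so that greater loading isn't mistaken for slower decay. Include an unrelated maternal message and nuclear staining to catch developmental delay, and intronic primers to detect new transcription.

Save the sequencing for small RNAs from early embryos of both deletions, sibling controls and the naturally lacking strain. That checks that these piRNAs disappear while their neighbours persist.

If unique guides are scarce, take a slightly larger deletion. Blocking oligos are the fallback if you have no allele by month four, though they need mismatch controls and can alter mRNA stability themselves. I'd attempt the knock-in only after a positive deletion result, using a removable marker. Excise it and retest before trusting a negative result, since its promoter might leave the small RNAs inactive even when they look abundant, though that is uncertain in beetles.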